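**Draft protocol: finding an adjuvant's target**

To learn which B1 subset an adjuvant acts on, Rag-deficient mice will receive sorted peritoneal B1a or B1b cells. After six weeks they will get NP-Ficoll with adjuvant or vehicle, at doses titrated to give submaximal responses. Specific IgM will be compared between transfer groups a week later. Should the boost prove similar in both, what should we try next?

**Comments**

A response ceiling is the obvious suspect, but your submaximal doses make it unlikely. Consider instead how long the sorted cells are left before testing. Populations that have had time to convert or be overgrown may share a responsive cell type, and so react alike.

B1a recipients can come to carry B1b cells, although why is unclear and other labs' findings are mixed. An adjuvant acting only on B1b cells might then boost both groups and appear unselective. For adjuvants this is only a suspicion, so check composition before changing compounds, and preferably in the first run.

1. Take serum and a counted peritoneal lavage from every recipient, keeping them paired.
2. Gate B1 cells without CD5, split by CD5, and calculate the number of each subset.
3. Include unimmunized recipients and count splenic antibody-secreting cells, since responders can leave the cavity and may lose CD5.
4. Plot specific IgM against B1a number and against B1b number, marking transfer group and treatment. Look for a boost that follows one count, which group means or division by total B cells could conceal.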